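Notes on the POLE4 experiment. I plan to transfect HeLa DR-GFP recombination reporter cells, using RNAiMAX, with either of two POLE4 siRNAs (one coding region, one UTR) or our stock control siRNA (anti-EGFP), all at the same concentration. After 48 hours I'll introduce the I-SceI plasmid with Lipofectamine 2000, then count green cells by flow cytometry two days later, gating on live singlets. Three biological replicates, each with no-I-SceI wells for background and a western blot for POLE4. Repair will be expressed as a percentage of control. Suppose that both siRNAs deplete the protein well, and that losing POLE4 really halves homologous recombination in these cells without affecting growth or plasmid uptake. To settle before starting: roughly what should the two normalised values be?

The control siRNA targets EGFP, and EGFP is the readout. Recombination in DR-GFP restores an intact EGFP coding sequence, so the control will silence the very transcript that reports repair, while the POLE4 siRNAs leave it alone.

This would be harmless only if the siRNA missed the reporter sequence or had worn off. Neither is likely, since the reporter is EGFP-derived and silencing in HeLa cells usually remains substantial at four days. Many repaired control cells will therefore fall below the green gate. Subtracting the no-I-SceI background won't restore them, and the POLE4 blot won't reveal the problem.

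Both normalised values should come out well above the true 50%, and quite possibly above 100%. As a rough illustration, if 4% of cells would normally turn green, POLE4 depletion gives 2%. If the control siRNA hides half of its positives, that also reads 2%, and both values are 100%. If it hides four fifths, it reads 0.8%, and both are 250%. POLE4 would look irrelevant to recombination, or even inhibitory. Agreement between the two siRNAs would be no reassurance, because they share the faulty denominator.

I'll replace the control with a non-targeting or luciferase siRNA at the same concentration, checking that it has no match to the reporter, and add BRCA1 or RAD51 siRNA as a positive control. With that change, both POLE4 values should be about 50%.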